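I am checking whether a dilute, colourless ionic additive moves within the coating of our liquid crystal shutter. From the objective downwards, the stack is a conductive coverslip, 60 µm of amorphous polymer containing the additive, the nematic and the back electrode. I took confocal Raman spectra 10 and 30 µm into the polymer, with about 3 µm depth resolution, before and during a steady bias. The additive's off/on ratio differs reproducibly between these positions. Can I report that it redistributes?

A hasty reviewer might wrongly dismiss this as a focusing effect. That problem arises when light passes through liquid crystal whose refractive index changes on switching, and it calls for normalising to a polarisation-insensitive band. Your nematic lies well beyond both focal points, so the light travels in and out through glass and polymer whose indices stay essentially constant. Go ahead with the plain ratios. Integrate the additive band, calculate I_off/I_on at each position and estimate errors from repeats. A difference beyond those errors supports redistribution, with ratios above one indicating local depletion.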